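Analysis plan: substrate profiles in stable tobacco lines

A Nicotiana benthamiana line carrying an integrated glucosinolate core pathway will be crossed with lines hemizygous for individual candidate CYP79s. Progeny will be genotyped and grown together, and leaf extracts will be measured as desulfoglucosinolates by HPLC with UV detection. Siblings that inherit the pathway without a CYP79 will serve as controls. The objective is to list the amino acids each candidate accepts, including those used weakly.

Controls. Sibling values will not be subtracted by default, because host-derived glucosinolates can disappear in plants expressing an active CYP79. Evidence for this is limited to strong enzymes in transient expression. We will test it by crossing in an active CYP79 that does not use the amino acid concerned, with the same pathway parent. A drop below sibling levels will show that background and enzyme output do not simply add.

Reporting. Each product will appear unadjusted, next to both controls and its UV detection limit. If background is too low to quantify, its stability will be recorded as untested.

Estimation. With candidate mean M and sibling mean B, the enzyme's share will be bounded by max(0, M − B) and M, assuming no stimulation of host production. Sampling uncertainty will be stated separately.

Decisions. A significant excess over B will support substrate use. Equality will be classed as undetermined, since either source could explain the whole peak, and will prompt a microsomal oxime assay with that amino acid alone. Conclusions will apply only to the integrated pathway in this host.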